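Cell types share markers, and we often discover this only on leaving the setting where a marker was tested.

Take βIII-tubulin, used to stain nerve fibres growing from cultured retina. After the retina loses its blood supply, more supporting glia crawl out, and some carry this protein too. The stained area then overstates nerve regrowth.

Or take dendritic cells, immune sentinels recognised by a combination of surface proteins. That rule works in mouse small intestine, but in colon it admits unusual macrophages. In each case, the intended cell gets credit for a stranger.

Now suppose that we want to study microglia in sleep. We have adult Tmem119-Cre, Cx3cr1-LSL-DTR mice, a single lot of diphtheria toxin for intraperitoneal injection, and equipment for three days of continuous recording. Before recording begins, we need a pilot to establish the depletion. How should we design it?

Notice that the toxin travels well beyond the organ where these markers define microglia. Requiring two genes offers no guarantee, as the colon shows, and our equivalent of the retinal glia could live anywhere. We might blame microglia for sleep changes caused by losing those other cells.

Analogy cannot tell you their address, but expression data can. Adult lung interstitial macrophages express both genes, and in this cross they die at around a tenth of the dose known to reduce microglia.

So screen both genes across organs, and always take lung. Give 0, 50, 150 or 500 ng, and treat receptor-negative littermates too. Count interstitial macrophages apart from the plentiful alveolar ones. And harvest brain and periphery together on days 1, 3 and 7, because after 50 ng the lung refills within a week.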